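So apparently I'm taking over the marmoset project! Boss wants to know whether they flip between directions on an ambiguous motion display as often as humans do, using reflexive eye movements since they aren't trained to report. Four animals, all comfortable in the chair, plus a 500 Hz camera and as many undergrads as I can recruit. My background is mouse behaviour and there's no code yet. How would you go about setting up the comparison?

I'd run both species without reports on the same display, scoring reversals in optokinetic nystagmus with one script.

1. Start with unambiguous motion to find a size and speed both species follow well.
2. Interleave ambiguous trials of 30 to 60 seconds with ones physically reversing at various rates, so poor tracking can't masquerade as a species difference. Reward looking, regardless of direction.
3. Test about 20 undergraduates passively, then with keys to validate the scoring.
4. Remove blinks and saccades, smooth the velocity, and count sustained sign changes per minute of good tracking.
5. Plot scored against physical reversal rate for each species. False detections can inflate slow rates while misses lower fast ones, shrinking a real difference. If the plot is linear, also report corrected rates: (rate minus intercept)/slope.
6. Collect many short sessions per marmoset and plot each animal against the human distribution, since your sample is still four.

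Pilot one animal first. If it only watches briefly, shorten the trials for both species, because truncation biases dominance durations.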